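What does a flat trace really tell me? I've been reading about enzymes that break open bacteria, which are assayed by watching a suspension turn clear. Weakened mutants can sit through a long lag, possibly while wall damage accumulates, and then work quickly. Anyone who stops when the normal enzyme finishes records them as dead.

Inhibitors of the enzyme MTAP set a similar trap. Certain cancer lines grow on through six days of treatment, by which time a sensitive line has responded, yet are strongly inhibited at twelve. In each case the observer quits before the response arrives.

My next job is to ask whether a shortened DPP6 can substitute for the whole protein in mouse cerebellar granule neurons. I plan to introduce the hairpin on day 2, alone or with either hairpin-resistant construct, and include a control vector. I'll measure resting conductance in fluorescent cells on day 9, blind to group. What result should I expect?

I too have picked one stopping point, with no evidence that the response will be complete by then, and slow effects look small under those terms. My flat trace would be the gap between knockdown and control, which any rescue has to close. I expect that gap to be narrower than in older cultures, which could leave the four groups hard to tell apart. I might then blame the hairpin, or credit the shortened protein with a rescue when little had been lost.

Unlike the enzyme assay, mine has a baseline that is itself developing, so I need to watch the controls settle. These neurons are still changing electrically at days 8–10, and knockdown alters conductance much more at about two weeks. That probably reflects maturation, though the limited evidence doesn't exclude longer hairpin exposure.

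I'll interleave the groups on days 14–18, after seeing repetitive firing and steady resting potential and input resistance in controls. I'll judge the shortened protein only once knockdown clearly lowers conductance and full-length DPP6 restores it.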